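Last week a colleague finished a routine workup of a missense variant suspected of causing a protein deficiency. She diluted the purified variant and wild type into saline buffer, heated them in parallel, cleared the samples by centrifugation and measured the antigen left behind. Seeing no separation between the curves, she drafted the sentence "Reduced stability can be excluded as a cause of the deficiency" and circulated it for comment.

The measurements support only the statement that no difference was detected in dilute buffer. In a cell, abundant macromolecules restrict the available space and push proteins towards association. A substitution may carry little cost until that pressure is applied, so this design can clear a defective variant.

She should rerun the pair at 250 μg/ml, both in buffer and in buffer containing 30% Ficoll 70. All four combinations should be heated together for two hours across the transition, at least in triplicate. After chilling, spinning and assaying, she should refer each to its own refrigerated control and fit its midpoint. The deciding quantity is the variant-minus-wild-type difference in Ficoll, less that difference in buffer, with a confidence interval. A clearly negative value would reveal a disadvantage that her first attempt missed.

Since Ficoll hinders pelleting, she should confirm any separation after diluting cooled samples to equal, low Ficoll levels. It is not established how frequently defects emerge this way, and even a second negative result would leave misfolding during synthesis possible.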